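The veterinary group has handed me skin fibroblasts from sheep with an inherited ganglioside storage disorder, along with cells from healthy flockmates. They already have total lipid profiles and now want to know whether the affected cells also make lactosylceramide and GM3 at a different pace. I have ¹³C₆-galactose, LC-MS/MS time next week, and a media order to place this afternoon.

I should start with 25 mM glucose DMEM plus 2.5 mM tracer and skip starvation. Cutting glucose sounds like a way to enrich the label, yet human fibroblasts reportedly incorporate far less with little or none, perhaps because synthesis suffers. That evidence is slim and these are sheep cells, so I'll pilot 0, 5 and 25 mM for 24 hours at fixed tracer, comparing labeled fraction and amount per milligram of protein. I'll count M+12 alongside M+6, since epimerization labels both hexoses in most labeled lactosylceramide and GM3 in human cells.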